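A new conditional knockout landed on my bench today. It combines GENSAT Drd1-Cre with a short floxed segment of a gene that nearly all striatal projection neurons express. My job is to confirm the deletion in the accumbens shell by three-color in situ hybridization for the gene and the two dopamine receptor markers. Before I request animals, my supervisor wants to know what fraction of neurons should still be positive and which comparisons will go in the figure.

My first thought is half, since few adult neurons express both receptors. But a deletion outlasts the Cre that made it, so adult overlap sets no limit. This driver can strip the mRNA from most shell D2 cells too. I should give two forecasts: roughly half if selective, or as little as a quarter, much of it background. The second rests on thin evidence, and could reflect early recombination or indirect downregulation.

Either way, D2 neighbors cannot define normal. I need Cre-negative littermates for that, and germline nulls to define zero, all stained together. Even a probe aimed at the deleted segment can leave about a fifth of null cells positive when one dot counts. I will check whether ours overlaps retained exons and run RT-PCR across the deletion for surviving transcripts.

After fixing brightness and dot thresholds on those controls, I will count blind. The figure will show (conditional − null) / (Cre-negative − null) for each population's positive fraction. If D2 retention falls well below 100%, we cannot assign a phenotype to D1 cells alone.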